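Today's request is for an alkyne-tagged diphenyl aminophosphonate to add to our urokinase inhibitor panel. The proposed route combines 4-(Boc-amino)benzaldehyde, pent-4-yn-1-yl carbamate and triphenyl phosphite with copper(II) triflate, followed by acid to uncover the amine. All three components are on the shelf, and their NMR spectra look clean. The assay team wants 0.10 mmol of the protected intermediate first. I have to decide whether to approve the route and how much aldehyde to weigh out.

My first check is whether the protected nitrogen can reach the aldehyde. That is what spoils lysine-like targets in the Birum-Oleksyszyn condensation. Mono-Boc 5-aminopentanal folds into a ring, and the doubly protected version gives 5% or less, possibly because the Lewis acid takes one Boc group off. For that flexible chain I would condense 5-azidopentanal and reduce it afterwards.

Here the nitrogen is an aniline, held on the opposite side of a rigid benzene ring from the aldehyde. It cannot close onto that carbonyl, and Boc is workable for aniline side chains. An azide would add handling hazards and a slow reduction for no clear gain, so I will approve the route as written.

I expect roughly 30–50% for the diphenyl ester. Taking the low end, 0.10 mmol divided by 0.30 means about 0.33 mmol of aldehyde. That range is only a guide, so I will follow the reaction by TLC. After purification, I will confirm the alkyne and both phenyl esters by NMR and mass spectrometry.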